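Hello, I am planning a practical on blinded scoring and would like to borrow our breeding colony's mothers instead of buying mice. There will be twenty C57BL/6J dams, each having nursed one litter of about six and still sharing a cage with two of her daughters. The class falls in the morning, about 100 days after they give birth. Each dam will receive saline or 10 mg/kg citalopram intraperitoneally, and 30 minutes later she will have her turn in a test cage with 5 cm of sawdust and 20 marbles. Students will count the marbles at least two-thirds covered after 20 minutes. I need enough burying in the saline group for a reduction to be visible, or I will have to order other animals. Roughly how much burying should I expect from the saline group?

The usual starting point for adult C57BL/6J mice under these conditions is about half the marbles or somewhat more. That expectation comes mostly from young animals that have never bred, often males, so it is worth asking whether it carries over to your dams.

Motherhood is the obvious concern, since pregnancy and lactation alter digging and nest building. However, with weaning at about 21 days, your mice will have had 100 − 21 = 79 days to return to ordinary cycling. A lasting effect of one litter is possible, but I see no firm reason to expect it to suppress burying. Living only with their daughters also rules out a new pregnancy and social isolation.

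Age and sex seem unlikely to spoil things either. If first bred at the usual age, these are adults of roughly six months, and females of that age dig readily. The estrous cycle may add scatter, but is unlikely to flatten the whole group. Morning testing probably falls in their resting phase, yet handling and a fresh cage normally rouse mice enough, and 5 cm of sawdust is ample.

The remaining difference is that your test lasts 20 minutes, whereas many quoted figures are for 30. Much of the digging happens early, so this, along with the injection, makes me lower the estimate only modestly.

I would borrow the dams and expect the saline group to average about 10 of the 20 marbles, plausibly 7 to 14, with individuals ranging from almost none to nearly all. I am fairly confident that this leaves room to see a reduction with citalopram, though less sure of the exact mean. Because bedding strongly affects the count, try three or four saline-injected dams in your actual sawdust a couple of weeks ahead, then divide them between the groups on the day.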